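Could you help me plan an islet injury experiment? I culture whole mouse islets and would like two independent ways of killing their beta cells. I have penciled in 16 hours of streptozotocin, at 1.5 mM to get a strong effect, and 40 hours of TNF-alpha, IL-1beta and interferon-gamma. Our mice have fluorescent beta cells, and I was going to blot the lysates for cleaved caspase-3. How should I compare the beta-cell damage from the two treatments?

First find out which cells each treatment kills, because a blot cannot tell you. Expect the cytokines to hit both beta and non-beta cells. Streptozotocin's uptake through GLUT2 guarantees little: it can be selective around 1 mM yet destroy almost the whole islet at 1.5 mM. Evidence for that window is limited, so add 0.5 and 1.0 mM arms and vehicle controls. Disperse the islets, add back shed cells, stain for viability and count by flow cytometry. Calculate each type's survival as its living share of all cells, including dead ones, divided by that share in vehicle. Claim selectivity only where beta survival alone falls.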